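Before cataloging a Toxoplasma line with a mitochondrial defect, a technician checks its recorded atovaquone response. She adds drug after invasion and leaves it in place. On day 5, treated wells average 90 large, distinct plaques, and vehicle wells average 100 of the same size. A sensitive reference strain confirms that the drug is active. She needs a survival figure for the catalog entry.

Plaque counts depend on both survival and growth rate.

**When does that make an early count misleading?**

It misleads when survivors grow too slowly under drug to clear the monolayer. Empty wells containing healthy vacuoles then need incubation to about day 12.

**Does this line need that extra time?**

No. Its treated plaques are already plentiful and as large as the controls, and waiting could merge them.

**What should she do?**

She should fix, stain and count both sets now. Survival is 100 × 90 / 100, or 90%, and such rapid growth suggests resistance.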